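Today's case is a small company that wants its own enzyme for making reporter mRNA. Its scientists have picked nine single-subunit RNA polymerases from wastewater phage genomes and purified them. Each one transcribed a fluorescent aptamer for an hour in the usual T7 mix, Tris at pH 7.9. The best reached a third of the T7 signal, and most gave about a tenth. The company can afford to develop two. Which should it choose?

It cannot choose yet, because it has only measured how well these enzymes tolerate T7's buffer. Even a relative of T7 can peak sharply near pH 6.5, and the standard mix can then understate its output about two- to sixfold. Would going down to 7.0 settle it? No, since most of the gain can lie in the next half unit. So write this down: pH 6.5 belongs in the first screen.

Here is the procedure. Derive each promoter from the consensus upstream of several genes in that phage's genome, because a fixed window before the capsid gene may cut it short. Run all nine and T7 at pH 6.5 and 7.5, adding 6.0 and 8.0 if you have room. Stay at 37 °C unless a phage's origin suggests something cooler.

Tris buffers poorly below 7, so use 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0. Measure pH at reaction temperature with NTPs and magnesium present, and compare two buffers at one pH to expose any effect of the buffer itself.

Before dropping a weak but active enzyme, titrate it from 6 to 9 in half units, going further if an endpoint wins. Only then tune promoter, temperature and magnesium.

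The aptamer also responds to pH, so dilute every sample into the same neutral dye buffer. Subtract blanks, and divide each candidate's best signal by T7's best.

Finally, make the real mRNA, purify and quantify it, and run a denaturing gel. Usable yield is total mass times the full-length fraction. If double-stranded RNA matters, measure that too, with T7 at matched pH.

The evidence for acidic optima is thin, and we do not know how common they are. Your own titration will tell you about these nine. And if the company's process has a fixed pH, rank them there.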